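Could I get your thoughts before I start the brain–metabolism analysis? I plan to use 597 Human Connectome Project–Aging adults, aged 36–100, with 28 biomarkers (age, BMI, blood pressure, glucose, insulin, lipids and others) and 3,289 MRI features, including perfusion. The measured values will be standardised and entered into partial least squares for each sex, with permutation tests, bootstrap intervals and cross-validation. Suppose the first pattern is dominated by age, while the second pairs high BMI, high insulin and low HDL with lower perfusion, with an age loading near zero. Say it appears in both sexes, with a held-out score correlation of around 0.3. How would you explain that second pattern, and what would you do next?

It reads as a metabolic axis. High BMI, high insulin and low HDL are the familiar insulin-resistance cluster, and people further along it have lower cerebral perfusion. A held-out correlation of 0.3 means about 9% shared variance between the scores, which is modest but credible.

What gives me pause is whether this could be leftover age. A loading near zero only excludes a linear trend, and BMI does tend to peak in midlife and fall in the very old. Could shared curvature produce the pattern? To generate 0.3 alone, it would need to correlate at about 0.55 with each score, explaining roughly 30% of both. That is far too much for these markers. People of the same age differ enormously in BMI, insulin and HDL, and the bend in their age trends probably explains only a few percent. Even at 5% of each score, it would contribute a correlation of just 0.05.

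Next I'd map which regions have stable bootstrap loadings, compare the weights between sexes, and express the effect in perfusion units. Then I'd seek replication in another cohort and use follow-up visits to ask whether metabolic change precedes perfusion change, since a single visit can't establish direction. A plot of the scores against age would be a useful figure to include.

The metabolic reading holds: poorer metabolic health goes with lower measured perfusion in both sexes, largely independently of age.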